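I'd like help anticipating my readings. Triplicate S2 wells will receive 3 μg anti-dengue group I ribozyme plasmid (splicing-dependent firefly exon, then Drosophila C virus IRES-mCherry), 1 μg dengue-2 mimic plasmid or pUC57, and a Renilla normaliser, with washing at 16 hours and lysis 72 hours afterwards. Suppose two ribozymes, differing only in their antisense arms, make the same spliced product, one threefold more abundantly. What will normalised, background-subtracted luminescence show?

Firefly luminescence reports the amount of active enzyme at lysis, which depends on how much translatable message was present and how efficiently it was read. Both ribozymes make the same spliced RNA, and their differing antisense arms are left behind on the intron. Each product molecule should therefore have the same translation efficiency and yield a protein with the same activity and lifetime.

The IRES-mCherry segment could affect folding or stability, possibly differently with each arm. However, any effect on the precursor is already included in the stated threefold difference in product. After splicing, the segment is identical in both messages, so its influence on translation cancels. The IRES also makes mCherry as a separate protein, which emits no light without excitation.

If no splicing occurred, some light could still come from leaky translation of the unspliced firefly exon or splicing onto cellular RNA. Wells with the mimic would then read about the same as those with pUC57, leaving approximately zero after subtraction. This background may differ between arms, so each ribozyme needs its own pUC57 value subtracted. It would obscure the comparison only if it approached the total signal, which is unlikely with a working splicing-dependent exon and would be evident in those wells. Renilla uses a different substrate and corrects for differences in transfection and cell recovery.

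The more productive ribozyme should give about threefold higher normalised, background-subtracted luminescence. Calculate firefly divided by Renilla for each well, then subtract the mean ratio for the matching pUC57 wells. The ratio before subtraction may be somewhat below three, but the corrected ratio should reflect the relative abundance of spliced product.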